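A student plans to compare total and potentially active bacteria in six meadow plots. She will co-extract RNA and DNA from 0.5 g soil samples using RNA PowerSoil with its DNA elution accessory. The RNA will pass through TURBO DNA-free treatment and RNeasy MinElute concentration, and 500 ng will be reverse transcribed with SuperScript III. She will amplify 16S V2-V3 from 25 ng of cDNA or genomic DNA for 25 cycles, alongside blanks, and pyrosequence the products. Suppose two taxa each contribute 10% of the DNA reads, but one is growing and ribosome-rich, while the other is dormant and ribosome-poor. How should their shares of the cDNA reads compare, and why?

I start with what each library counts. DNA reads reflect 16S gene copies, while cDNA reads reflect 16S rRNA molecules, and hence mostly ribosomes. With equal DNA shares, the comparison comes down to ribosomes per gene copy, which should be higher in the growing taxon. Some dormant cells retain many ribosomes, but this one is specified as ribosome-poor.

Do the technical biases really cancel? Both templates come from the same lysate and meet the same PCR primers, so differences in lysis and amplification are largely shared. Reverse transcription is the exception, since RNA structure, modified bases and priming can favour one taxon. To reverse the order, though, that bias would have to favour the dormant taxon by more than the difference in ribosomes per gene copy, plausibly severalfold or more. With SuperScript III and a short region such as V2-V3, I would expect it to alter the ratio modestly.

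I also wonder about genomic DNA surviving in the RNA, which would pull the two shares towards equality. It would have to rival the cDNA as a template to hide the difference. After separate elution and DNase treatment, and with rRNA greatly outnumbering its genes to begin with, that is unlikely. A reaction without reverse transcriptase would confirm this, which ordinary blanks cannot do.

I therefore expect the growing, ribosome-rich taxon to take a clearly larger share of the cDNA reads than the dormant one. If it had five times as much rRNA per gene copy, for example, it should give roughly five times the reads. Typically it would rise above 10% and the dormant taxon would fall below, although their positions relative to 10% depend on how each compares with the community average. The difference indicates capacity for protein synthesis and is not a direct measure of growth rate.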